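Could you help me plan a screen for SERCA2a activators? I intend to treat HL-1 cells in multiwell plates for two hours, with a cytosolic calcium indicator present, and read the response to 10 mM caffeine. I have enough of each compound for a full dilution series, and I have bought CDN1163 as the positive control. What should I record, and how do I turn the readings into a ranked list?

Build the analysis around your vehicle wells, and measure how fast every signal falls as well as how high it rises. The usual habit of setting the positive control to 100% is misleading here. CDN1163 increases the peak, but as its dose rises, expect half-decay to grow from a few seconds to something approaching a minute. This exaggerates area and late fluorescence, and may add to the peak. Activators that leave clearance alone could look unfairly weak.

1. Pilot your highest CDN1163 dose, allowing two to three minutes, and set the recording length from it. Evidence for the slowing covers only narrow conditions, so check its size with your dye.
2. Put vehicle and a CDN1163 series on every plate. Collect 10 s of baseline, add caffeine and read at least every 2 s. Leave the caffeine in, because SERCA contributes to decay after washout.
3. Find ΔF = peak − baseline, and score each well as 100 × ΔF / that plate's mean vehicle ΔF. A score around 150% can be useful.
4. Time each trace from its peak to baseline + ΔF/2. Give a lower bound if it never gets there.
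5. Check that CDN1163 raises amplitude with dose, which shows that the plate responds.
6. Plot amplitude and half-decay against dose, flagging marked slowing as confounded. Twice vehicle is a sensible but unvalidated limit to adjust to your variability.
7. Rank on maximal amplitude and EC₅₀ using unflagged doses. List bell-shaped curves separately, and omit EC₅₀ when there is no plateau.
8. Confirm hits by NADH-coupled ATPase assay on cardiac microsomes, ideally as thapsigargin-sensitive activity, since reduced RyR2 leak could also fill the store. Potencies and order may change.

Decay in caffeine mainly reflects the Na⁺/Ca²⁺ exchanger, but measure its activity directly before calling any slow compound an inhibitor.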